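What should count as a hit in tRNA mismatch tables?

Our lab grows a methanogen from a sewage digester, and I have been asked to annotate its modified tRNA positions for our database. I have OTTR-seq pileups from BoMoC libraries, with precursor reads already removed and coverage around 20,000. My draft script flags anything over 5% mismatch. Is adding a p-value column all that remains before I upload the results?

Change the threshold too: **use more than 10% for reference G or C, and keep more than 5% for A or U.** With this protocol, G and C have higher background, frequently beyond 5% without any modification, and they account for most of a GC-rich tRNA.

A p-value cannot repair that. Background differs from site to site, and 20,000 reads will readily establish that a noisy, unmodified G sits above the level of other Gs.

You should still add the column. Let t be the 75th percentile of rates for the relevant reference base. With k mismatches in n reads, compute BetaCDF(t; k + 1, n − k + 1), then adjust by Benjamini–Hochberg. Entries with adjusted p < 0.05 that clear their base's threshold are high-confidence. Upload the other significant entries as moderate-confidence, since they mix noise with partial or weakly detected modifications.

Before uploading, screen out recurring artifacts beside strong sites and within short repeats. The thresholds are only empirical starting values, so also look for G/C hits scattered just over 10% at unexpected positions. Many of those would suggest raising the bar.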